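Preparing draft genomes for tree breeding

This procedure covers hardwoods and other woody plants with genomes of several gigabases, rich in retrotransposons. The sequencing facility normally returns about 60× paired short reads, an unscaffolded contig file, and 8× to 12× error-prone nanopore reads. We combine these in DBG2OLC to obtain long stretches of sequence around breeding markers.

Abundant retrotransposons mean that many contigs are collapsed repeats, which make DBG2OLC connect unrelated reads.

1. Plot each contig's depth against its length, because the long contigs reveal single-copy depth.
2. Retain about half to 1.5 times that depth, to exclude repeats and errors. For heterozygous trees, also try a lower floor, since half-depth contigs can be genuine.
3. Drop contigs under about 300 bp, which anchor weakly.
4. Accept losing most contigs, because long reads can restore their sequence.
5. Assemble both filtered and complete sets identically. Filtering can improve total length and N50, but is not widely tested.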